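To measure autophagy, the cell's recycling, microscopists block the breakdown of fluorescent spots and count how many accumulate. Yet long drug exposures can shift counts even in cells incapable of autophagy, possibly by disturbing other processes. Any extra spots inflate the estimate.

Microbiologists add aminooxyacetate to stop an enzyme making hydrogen sulfide, and sometimes get more gas, probably because it also inhibits related enzymes that consume sulfide. In both fields, the blocker has a second route to the number being recorded.

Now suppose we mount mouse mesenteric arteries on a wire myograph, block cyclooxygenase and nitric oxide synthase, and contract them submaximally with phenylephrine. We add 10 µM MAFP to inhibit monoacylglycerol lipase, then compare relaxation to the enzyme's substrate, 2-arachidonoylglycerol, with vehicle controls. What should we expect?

Again we are crediting a drug's whole effect to one target, so any second action will be miscounted. Tension is our spot count. If MAFP itself loosens the vessel, we'll overestimate the lipase's role, as with extra spots, or have little contraction left to measure.

In mice, that is only a suspicion. It comes from rat mesenteric arteries, where thin evidence indicates unexplained relaxation above 30 nM MAFP or 300 nM JZL184, another lipase inhibitor. Those low concentrations, given for 40 minutes, already enhance the rat response. So where the microscopist shortens exposure, we cut concentration. Start at 30 nM MAFP for 40 minutes, and first compare inhibitor alone with vehicle in contracted mouse segments over a whole curve's duration. If it reduces tone, go lower.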